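An enzyme held on zeolite grains by a binding peptide will survive wash after wash. Yet after brief, cold crosslinking with dilute glutaraldehyde, it can still leach away under a harsher challenge, probably because too few links have formed. The grains lose activity, and you might blame inactivation, although working enzyme is sitting in the liquid.

Now take a patch of hydrogel microneedles, pressed into skin under a loose weight. With liquid drug added above it, the patch can lift out. The needles never swell, nothing is delivered, and the drug seems unable to cross skin. In both cases, a hold that was adequate during preparation gives way in use, and a physical departure gets a chemical explanation.

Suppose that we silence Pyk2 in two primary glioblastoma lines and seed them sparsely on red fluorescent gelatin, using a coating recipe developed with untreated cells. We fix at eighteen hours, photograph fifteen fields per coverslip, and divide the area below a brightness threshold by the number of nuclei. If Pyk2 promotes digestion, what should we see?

Again we have something stuck to a support and trusted under a load that may change. Like the enzyme, gelatin can leave without being destroyed. Like the patch, it can be pulled out of place. Every resulting hole adds to our score, so the expected decrease could vanish or become an increase.

And Pyk2 knockdown does make some primary glioblastoma lines wrinkle and rip gelatin that withstands controls, probably through greater tension. You can clamp a patch, but here the force comes from the cells under study, so begin with the scoring. Before thresholding, view raw gelatin beside an actin stain in every condition. Working blind, outline sharp gaps bordered by bright folds, and exclude both gaps and folds from the background and degradation measurements. Count nuclei in the regions that remain, and report torn area as its own result.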